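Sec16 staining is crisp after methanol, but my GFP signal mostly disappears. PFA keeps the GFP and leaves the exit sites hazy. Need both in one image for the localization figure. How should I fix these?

I'd keep the methanol and recover the GFP with an antibody, which usually still binds after the fluorescence is lost.

1. Fix in methanol at −20°C for five minutes, then rehydrate in PBS without letting the coverslips dry.
2. Block in 3% BSA for 30 minutes.
3. Stain for Sec16 alongside anti-GFP from another species (chicken at about 1:1000 is a good start), using cross-adsorbed secondaries with GFP in the 488 channel.

Include untransfected cells to check background. If anti-GFP also shows little, methanol is probably extracting your protein. In that case, use 2% PFA for five to ten minutes followed by cold methanol for five. If Sec16 remains hazy, try 30 to 60 seconds of 0.003% digitonin before PFA to release its cytosolic pool, checking that your fusion stays put.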